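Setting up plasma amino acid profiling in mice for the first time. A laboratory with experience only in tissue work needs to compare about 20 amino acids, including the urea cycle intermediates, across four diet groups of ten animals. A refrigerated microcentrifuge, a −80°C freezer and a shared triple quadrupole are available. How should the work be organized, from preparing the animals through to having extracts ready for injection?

I would collect everything under identical conditions and run methanol extracts by HILIC without derivatization. First establish the method with the instrument's operator, and rehearse on spare mice.

Fast the animals for four to five hours from early morning, staggering food removal to match sampling. Bleed over two to four days at the same hour, balancing diets across days and collection order. Take about 100 µL from the submandibular vein into EDTA tubes on ice.

Keep the centrifuge beside you and spin each tube immediately at 2,000 × g for 10 minutes at 4°C, with a second person processing as you bleed. Do not save tubes for one spin, because arginase can convert much of the arginine to ornithine even on ice. Avoid the buffy coat, note hemolysis, and freeze 15 µL aliquots on dry ice for −80°C storage, saving some from each mouse for a pooled QC. Record the time from draw to freezing.

Plasma also contains arginase, so thaw on ice and promptly mix 10 µL with 90 µL of cold methanol containing labeled amino acids. Check that your mix includes citrulline, ornithine and glutamine, as many omit them. Vortex, hold at −20°C for 20 minutes, spin at 16,000 × g for 10 minutes, and dilute the supernatant with acetonitrile to approximate the starting mobile phase. Prepare blanks and calibrators spanning 1 to 1,000 µM alongside. Randomize injections, with a QC every eight. In your rehearsal samples, check that arginine exceeds ornithine, as it normally should.

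If only reversed phase is available, use AccQ-Tag derivatization. Total cysteine needs a separate reduction step.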